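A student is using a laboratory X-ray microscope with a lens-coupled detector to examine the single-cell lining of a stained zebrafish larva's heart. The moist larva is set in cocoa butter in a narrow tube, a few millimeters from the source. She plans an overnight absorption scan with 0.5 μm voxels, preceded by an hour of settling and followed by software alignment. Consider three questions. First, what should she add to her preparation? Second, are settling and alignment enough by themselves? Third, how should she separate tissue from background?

1. She should wrap the tube in a few snug layers of reflective Mylar, covering the larva. The film reflects radiant heat while passing most X-rays. Evidence for the benefit is only qualitative, so she should scan a spare wrapped, then unwrapped.

2. They may not be, because heat keeps arriving throughout the scan and can blur or collapse the lining. Alignment cannot undo deformation.

3. She should try an intensity threshold first. Cocoa butter is crystalline, but it gives a smooth, uniform background even at this resolution.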